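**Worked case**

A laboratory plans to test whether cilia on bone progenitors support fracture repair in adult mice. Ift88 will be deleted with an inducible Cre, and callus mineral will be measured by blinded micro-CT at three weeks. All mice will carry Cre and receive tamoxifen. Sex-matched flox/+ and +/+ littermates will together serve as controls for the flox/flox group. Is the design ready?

Some animals labelled as controls will receive a fraction of the experimental change. If a fraction is enough to move the outcome, the baseline absorbs part of the effect. Calling something a control doesn't make it inert: PIR3.5, the inactive partner of a kinase inhibitor, kills certain leukaemia cells more effectively than the inhibitor does, for unknown reasons.

Here tamoxifen removes one allele from the flox/+ progenitors. Should that alter repair, the pooled mean would drift towards the knockouts, and a real contribution from cilia might be dismissed.

There is specific reason for doubt. In adult mouse muscle stem cells, losing one Ift88 copy can reduce ciliation and regeneration, so counting heterozygotes as controls shrinks the knockout effect. Bone may differ, but amend the design to find out. Make Cre-positive +/+ mice the sole controls, and report heterozygotes separately. Alongside callus mineral, compare the percentage of ciliated progenitors in at least four mice per genotype. Keep the groups apart even if this small sample shows no significant difference.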